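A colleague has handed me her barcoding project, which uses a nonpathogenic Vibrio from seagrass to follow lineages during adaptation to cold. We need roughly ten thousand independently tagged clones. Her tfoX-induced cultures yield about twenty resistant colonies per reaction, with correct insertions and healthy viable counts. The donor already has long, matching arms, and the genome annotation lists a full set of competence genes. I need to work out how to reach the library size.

Most people would pool hundreds of reactions or knock out the nuclease Dns. Neither would switch on uptake machinery that is barely expressed, and an annotation says nothing about expression. That machinery needs QstR in addition to TfoX, and some isolates make too little. Since a few correct clones already appear, I will try supplying it first.

I will add qstR downstream of tfoX in the inducible operon and run it against tfoX alone and empty vector, in replicate, beside a strong transformer. Each reaction gets 300 ng of donor with matching 3 kb arms. My readout is log-scaled resistant colonies per viable cell, with zeros entered as below one over the cells screened.

A hundredfold gain would reduce the job to about five reactions, but support for such gains is too slim to budget on. If counts stay low, I will test a LuxR-responsive reporter in dense culture. A weak signal would make luxO deletion an option, although its wide effects could distort our evolution experiment. After that come competence transcripts: broadly poor induction argues for another isolate, and normal induction for examining Dns.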